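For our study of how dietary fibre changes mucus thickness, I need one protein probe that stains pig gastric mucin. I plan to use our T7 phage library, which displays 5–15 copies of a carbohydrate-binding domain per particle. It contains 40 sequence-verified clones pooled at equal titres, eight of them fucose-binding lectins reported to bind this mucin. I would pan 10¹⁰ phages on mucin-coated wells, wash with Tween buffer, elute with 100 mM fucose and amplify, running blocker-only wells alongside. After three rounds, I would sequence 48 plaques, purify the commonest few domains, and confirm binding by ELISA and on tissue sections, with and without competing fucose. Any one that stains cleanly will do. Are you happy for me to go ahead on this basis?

The first thing I wonder is whether the selection could lose the binders you need. With 10¹⁰ phages across 40 clones, each starts at about 250 million copies, and a fifth of the library is already reported to bind this mucin. Sampling is no obstacle, and you need only modest enrichment.

What about having 5–15 domains on each particle? Multivalent binding to densely glycosylated mucin could make the tightest phages hard to elute. However, 100 mM fucose is a large excess for typical fucose lectins, and it can intercept individual contacts as they open. Even if the strongest clone stays behind, you have seven other candidates. That would matter for ranking affinities, but you only want one usable stain.

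Avidity could also flatter a domain that binds poorly once purified. Yet you are taking several forward and testing the purified proteins by ELISA and on sections, which would expose exactly that failure. Likewise, amplification may favour fast growers, and some clones may stick to plastic or blocker, but the blocker-only wells and fucose competition should keep those from being mistaken for a probe. Forty-eight plaques are plenty for finding the commonest clones.

Then there is the eventual use. Fibre might change mucin fucosylation, which would confound staining intensity as a measure of mucin amount. You are measuring the thickness of a layer, though, so brightness can vary as long as its edges remain visible, and your tissue test addresses whether the probe outlines it cleanly. I see no stated reason to expect the epitope to disappear.

Could you skip panning and purify all eight known lectins? You could, but that trades a few quick rounds of T7 growth for more protein preparations, with no clear gain when any successful domain will do.

None of these objections holds up well enough to change the design, and I think it is very likely to give you a working probe. Yes, I am happy for you to go ahead as written.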